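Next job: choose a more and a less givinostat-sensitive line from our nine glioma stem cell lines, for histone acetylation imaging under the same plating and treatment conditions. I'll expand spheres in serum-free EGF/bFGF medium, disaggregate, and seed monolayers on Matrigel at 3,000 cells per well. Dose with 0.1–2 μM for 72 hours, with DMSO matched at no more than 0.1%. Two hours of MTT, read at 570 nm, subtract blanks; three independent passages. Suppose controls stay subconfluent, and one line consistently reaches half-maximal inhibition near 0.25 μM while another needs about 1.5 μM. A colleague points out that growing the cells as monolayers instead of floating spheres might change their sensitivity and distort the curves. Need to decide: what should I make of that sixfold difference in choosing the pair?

Let's imagine we chose this pair and later found that the labels were wrong, despite clean blanks and vehicle controls. What could we have missed?

We could start with the monolayers. Attachment to Matrigel changes signalling and drug access, so spheres might give different values or even a different ranking. But we will image under the same plating and treatment conditions as the screen. Any effect of attachment is part of the sensitivity we want to select for, so it would matter only if we extended the claim to spheres or tumours.

Next, MTT responds to both cell number and reducing activity per cell, and givinostat could change either. To erase our difference, a metabolic effect would need to be strongly line-specific and shift the curves sixfold. Some distortion is plausible, but that much is unlikely, and subconfluent controls argue against a plateau from crowding.

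Finally, a faster-growing line can look more sensitive over 72 hours because arrest costs it more divisions. That could contribute if doubling times differ greatly, though nothing here suggests they do. It would affect our explanation of the difference, while leaving the greater inhibition in our conditions real.

So we take the 0.25 μM line as the more sensitive and the 1.5 μM line as the less sensitive. Both values lie within the tested range and hold across three passages, making this a sound pair for imaging. We describe the sixfold difference as applying to 72-hour MTT response in Matrigel monolayers, and go ahead without a sphere screen.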